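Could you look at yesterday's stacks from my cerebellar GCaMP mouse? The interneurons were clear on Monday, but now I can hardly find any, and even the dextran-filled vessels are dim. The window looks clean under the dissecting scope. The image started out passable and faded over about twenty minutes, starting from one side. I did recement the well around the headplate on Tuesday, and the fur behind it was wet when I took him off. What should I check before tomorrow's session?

My best bet is that you lost the immersion water through a leak in the recemented well. Wet fur and a fade from one side fit a draining meniscus, and dim dextran points to the optics rather than the GCaMP. I can't see the stacks here, but your interneurons are probably fine.

Check these in order:

1. Test the well today. With him head-fixed, dry everything, fill the well and leave it for twenty to thirty minutes with tissue tucked behind the headplate. Let him run, since movement can open a crack. Damp tissue or a falling level confirms the leak.

2. Seal any gap. Under brief anaesthesia, dry the junction thoroughly and apply dental cement, keeping it off the glass and skin. Let it cure fully and retest. Kwik-Cast makes a good temporary patch. If the headplate itself moves, have it repaired before fixing him again.

3. Check the objective's clearance. A taller rim can catch the lens before you reach focus, while stray cement or a touching light shield can wick water out. Trim any excess, and clean dried residue off the front lens.

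4. If the well holds and the image still fades, raise the objective, clear any bubbles and refill. Immediate recovery confirms an immersion problem. Use room-temperature water that has stood for a while, as cold water releases bubbles when it warms.

5. If refilling doesn't help, measure power under the objective and image a fluorescent slide. A dim slide implicates the rig. If it looks normal, look for fluid or new tissue beneath the coverslip, which can be subtle under a dissecting scope.

Tomorrow, start with Monday's field and settings, and compare vessel brightness at zero and twenty minutes before raising the power. Keep some clear ultrasound gel handy, centrifuged to remove bubbles, because it stays put in a leaky well and can save the session. Leave yesterday's stacks out of any quantitative analysis.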